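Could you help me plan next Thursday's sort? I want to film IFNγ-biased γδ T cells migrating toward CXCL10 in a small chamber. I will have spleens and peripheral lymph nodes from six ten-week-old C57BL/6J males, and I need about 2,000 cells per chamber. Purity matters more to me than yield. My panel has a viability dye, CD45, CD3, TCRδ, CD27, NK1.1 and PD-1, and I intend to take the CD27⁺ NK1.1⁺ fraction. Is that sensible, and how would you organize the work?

Set your collection gate on CD27⁺ NK1.1⁺ γδ T cells, just as you intended. Whether that gate is appropriate depends on the donor strain. In FVB/n mice, NK1.1 shifts toward the CD27⁻, IL-17-biased population, and I would tell you to drop it and rely on CD27. Your donors are C57BL/6J, where it tracks the IFNγ-biased cells, so there is nothing to redesign.

I would organize the work in this order.

1. Prepare one spleen pool and one lymph node pool. Lyse the splenic red cells, filter both suspensions, and keep them cold.
2. Block Fc receptors and apply your panel. Prepare compensation controls, plus fluorescence-minus-one tubes for CD27 and NK1.1.
3. Select single, viable CD45⁺ lymphocytes and then CD3⁺ TCRδ⁺ events. Draw this gate carefully, because ordinary NK cells also carry NK1.1 and are plentiful in spleen.
4. Position the two marker boundaries from the control tubes. Record enough events to estimate your yield, and decide how many chambers you can fill while leaving cells for checks.
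5. Sort the double-positive cells in purity mode into medium containing serum. Collect CD27⁺ NK1.1⁻ and CD27⁻ cells in side tubes as references.
6. Reanalyze a small portion of the product. It should fall back inside your gates and show few CD3-bright, PD-1-high cells, which could be stray Vγ6⁺ cells.
7. Incubate a reserved sample of each fraction with PMA, ionomycin and brefeldin A for three hours, then fix, permeabilize and stain for IFNγ and IL-17A. Your product should favor IFNγ, and the side tubes will show what the tighter gate gained you.
8. Let the remaining, unstimulated cells recover in warm medium before loading the chambers.

When you write this up, call them IFNγ-biased CD27⁺ NK1.1⁺ cells. The gate leaves some IFNγ producers behind and cannot guarantee the function of every cell you film, but it suits an experiment that puts purity first.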